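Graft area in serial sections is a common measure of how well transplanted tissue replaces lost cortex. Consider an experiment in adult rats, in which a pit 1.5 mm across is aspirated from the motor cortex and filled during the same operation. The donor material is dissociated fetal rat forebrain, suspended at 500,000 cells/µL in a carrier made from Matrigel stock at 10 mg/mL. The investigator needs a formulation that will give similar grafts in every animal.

The suspension is both crowded and enclosed, so it may need little support from the matrix. Begin with one volume of cold Matrigel to four of medium. Although 2 mg/mL is below the customary 3-4 mg/mL for firm gels, such suspensions can set within half an hour. Richer mixtures (1:2 or 1:3) risk irregular grafts separated from the host, while 1:5 tends toward smaller, possibly better-vascularized ones. Because the evidence is limited to mice and varies among laboratories, compare area and border contact at 1:3, 1:4 and 1:5 after two weeks in rats.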